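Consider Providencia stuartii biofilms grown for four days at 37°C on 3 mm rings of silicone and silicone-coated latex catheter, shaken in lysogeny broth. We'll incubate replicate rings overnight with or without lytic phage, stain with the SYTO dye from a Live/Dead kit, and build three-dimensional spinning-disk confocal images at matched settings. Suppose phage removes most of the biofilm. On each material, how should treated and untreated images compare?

The comparison depends on green fluorescence coming mainly from bacteria, and your two materials differ on that point. SYTO dyes are membrane-permeant organic cations that brighten when their motion is restricted, which can happen in a polymer as well as on DNA. Plain silicone generally gives modest background with them. Latex contains proteins, lipids, fillers and curing additives, so it can bind dye and also fluoresces on its own. The silicone coating is thin, and cutting 3 mm rings exposes latex at both ends.

To spoil the comparison, that background need only rival the signal from a thin layer of cells, which is likely for a thick piece of stained rubber. Optical sectioning helps with tall clumps, but surviving cells lie against a curved wall, and a spinning disk lets light from a bright, thick object leak through neighbouring pinholes. Matched settings won't remove this. Stripping the biofilm may even expose more material to dye and excitation light.

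SYTO also stains dead cells and DNA released by lysis, so retained debris could understate killing. If most of the biofilm really detaches and you rinse the rings, that should be a smaller effect.

On silicone, I would expect a clear difference, with a thick or confluent green layer on untreated rings and sparse patches on a fairly dark surface after phage. On silicone-coated latex, I would expect both treated and untreated rings to look bright, with the catheter masking much or all of the reduction. Similar images there would not mean that the phage failed. Image sterile, broth-incubated rings of each material, stained and unstained, at your intended settings first. If the latex glows as expected, measure its biofilm by viable counts after washing away free phage and sonicating, and use scanning electron microscopy for pictures.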